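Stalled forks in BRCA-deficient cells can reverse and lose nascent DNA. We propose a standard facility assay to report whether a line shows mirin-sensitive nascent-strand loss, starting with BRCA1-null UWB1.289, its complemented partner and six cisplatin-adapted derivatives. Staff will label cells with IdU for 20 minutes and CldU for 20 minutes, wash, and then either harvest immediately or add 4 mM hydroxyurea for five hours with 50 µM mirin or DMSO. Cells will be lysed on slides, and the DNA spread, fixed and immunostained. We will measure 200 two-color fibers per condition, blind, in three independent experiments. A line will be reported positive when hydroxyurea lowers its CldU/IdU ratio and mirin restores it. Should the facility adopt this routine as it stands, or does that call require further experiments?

The main danger in a fiber assay is that a short second tract can reflect reduced synthesis instead of loss. Here both labels are incorporated before either drug is added, and the immediate harvest records each line's starting ratio. Differences in fork speed among the cisplatin-adapted derivatives largely cancel within each fiber, while unequal labeling or staining is captured by that baseline. A subsequent fall therefore indicates loss of labeled DNA.

Mirin might appear to rescue by altering replication itself, which would suggest adding a mirin-only arm. However, it arrives after labeling and washout, with 4 mM hydroxyurea strongly suppressing further synthesis, so it has little opportunity to lengthen CldU tracts. The matched DMSO arm is the relevant comparison. Fiber breakage and selective tracing are also poor explanations for a fall and rescue reproduced blind in three independent experiments. Forks that lose all their CldU will escape two-color scoring, but that tends to understate degradation and would not create a positive call.

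The remaining objection concerns mechanism. Mirin is not perfectly specific for MRE11, and fibers cannot show whether a fork reversed. Nuclease depletion or electron microscopy would matter if the facility were reporting MRE11-dependent degradation of reversed forks. It proposes to report mirin-sensitive nascent-strand loss, which is what the three conditions measure. Likewise, a derivative might have regained protection through BRCA1 restoration or another route, but the cause is a separate question that does not change its classification.

Finally, the panel already contains an expected positive in UWB1.289 and an expected protected line in its complemented partner, so inactive drug or a general failure of the procedure should be evident from the first runs.

None of these objections undermines the stated call. With high confidence, the facility should adopt the routine as it stands, without further experiments.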